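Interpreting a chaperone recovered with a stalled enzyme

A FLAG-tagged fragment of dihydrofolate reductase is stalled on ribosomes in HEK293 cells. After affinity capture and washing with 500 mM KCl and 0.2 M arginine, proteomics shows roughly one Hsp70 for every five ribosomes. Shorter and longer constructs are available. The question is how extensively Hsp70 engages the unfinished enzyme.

One in five is not a safe minimum. This wash can detach the 40S subunit, and Hsp70 may then grasp newly uncovered 60S proteins such as eL24.

Begin by dividing each protein's iBAQ abundance by the large-subunit mean. Expect about one for the enzyme. Scarce 40S proteins and recovered eIF6, which binds free 60S, signal an uncovered interface. Repeat the same preparation with unfolded and folded lengths, following both Hsp70 and eIF6.

Then locate the chaperone. Transfer the complexes into HEPES with magnesium and 100 mM KCl, omitting arginine, and apply 1 mM DSBU for one hour at 25 °C. Identify crosslinks by mass spectrometry, searching the enzyme, all ribosomal proteins and accompanying factors. Look especially at partners of Hsp70's substrate-binding domain and lid. Enzyme links to uL29 confirm that the chain is detectable.

Changing occupancy with enzyme contacts supports engagement, whereas steady occupancy with only ribosomal contacts indicates probable background. This explanation rests on limited evidence, and crosslinking can miss partners, so test cellular engagement with a milder preparation.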